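In at least some immortalized mouse embryonic fibroblasts, caveolin 1 knockouts accumulate added glycosphingolipid in late endosomes or lysosomes after hours of loading, whereas wild-type cells collect it near the nucleus. After 15 minutes of uptake, the two look alike, so relying on brief labeling would miss the difference. Results differ between labs, however, so check the effect in your own cells.

The likely explanation is altered lipid trafficking rather than defective breakdown. One unproven possibility is that caveolae slowly carry excess lipid toward the Golgi. Alternatively, long-term loss of caveolin 1 could change membrane composition and slow lipid exit from lysosomes.

By default, use prolonged loading, which reports how cells handle added lipid rather than their initial uptake rate.

1. Load matched control and knockout cells with 5 µM albumin-complexed BODIPY-lactosylceramide or BODIPY-GM1 for 3 hours at 37 °C, then wash and chase for 1 hour at 37 °C. Image live with 20 nM LysoTracker Deep Red.
2. Include binding on ice and 15-minute uptake as controls. Matching results argue against grossly unequal labeling, but do not exclude a small uptake difference that adds up over hours.
3. Check the effect with one probe before committing to a larger experiment. After both brief and prolonged loading, score the fraction of each cell's BODIPY signal that overlaps LysoTracker, blind to genotype. If knockouts show more overlap only after prolonged loading, keep the protocol. If they differ early or never, despite comparable labeling, do not assume a late sorting defect in your system.
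4. To exclude an artifact of the fluorescent tag, a workable recipe is to load both genotypes with 5 µM unlabeled GM1 and 0.2% BSA for 3 hours at 37 °C. Stain with 0.5 µM Nile red and 20 nM LysoTracker Deep Red, and compare lysosomal inclusions. Include unloaded cells to reveal any inclusions already present. This does not identify the stored lipid.

The effect holds for both fluorescent probes and unlabeled GM1. The sterol dehydroergosterol goes mainly to lipid droplets in both genotypes, although some reaches lysosomes in knockouts. The effect is unproven in other cell types, with other ways of removing caveolae, at normal lipid loads and in animals, so run a pilot before relying on it there.

If your cells show the difference, restore caveolin 1 to confirm its role. Keep expression near endogenous levels, because overexpressed caveolin 1 can mislocalize. Attribute the effect to caveolae only if a second perturbation, such as cavin 1 loss, reproduces it.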